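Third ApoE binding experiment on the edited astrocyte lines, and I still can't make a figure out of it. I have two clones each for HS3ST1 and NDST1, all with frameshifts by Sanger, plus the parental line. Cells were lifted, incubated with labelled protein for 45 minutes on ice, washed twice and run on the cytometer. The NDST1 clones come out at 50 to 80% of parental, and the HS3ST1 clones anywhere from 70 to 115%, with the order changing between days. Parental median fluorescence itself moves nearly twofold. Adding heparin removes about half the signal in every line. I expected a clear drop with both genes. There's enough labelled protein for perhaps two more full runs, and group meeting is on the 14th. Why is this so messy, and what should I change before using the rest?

My best bet is that a modest real effect is buried in background and daily variation. Heparin removes only half the signal, so much of it may be binding to lipoprotein receptors, dead cells or aggregates. With that background, halving heparan sulfate binding would leave 75% of the total. Your NDST1 results are therefore plausible, especially as NDST2 preserves some sulfation. HS3ST1 makes a rare modification, and other 3-O-sulfotransferases may cover for it, so a clear drop isn't guaranteed.

Before spending protein, reanalyse the three runs. Gate tightly on singlets and live cells if you can, subtract each line's heparin median from its untreated median, and normalise to that day's parental. If the clone order settles, background was much of the trouble. Also stain with 10E4, which should fall in the NDST1 clones, and antithrombin, which should fall in the HS3ST1 clones. If parental cells barely bind antithrombin, there may be little HS3ST1 activity to lose.

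The twofold parental swing most likely comes from ApoE aggregation or cell handling. Spin the protein at about 16,000 g for ten minutes in the cold and use one master mix. Harvest at matched confluence with EDTA, since trypsin strips proteoglycans, and count 100,000 cells per tube. Add a viability dye, keep wash timing constant and fix the cytometer settings.

Spend a little protein on a parental pilot at your current concentration and three and ninefold lower, each untreated, with 100 µg/mL heparin, and after heparinase. Choose the dose with the best separation that stays well above autofluorescence. If heparinase barely lowers binding at any dose, pause and try another ApoE preparation. Otherwise, run all five lines in duplicate with and without heparin, on two days.

For the 14th, plot heparin-sensitive binding by clone, with each day as a point, beside the validation stains. A partial NDST1 reduction with HS3ST1 unresolved is a perfectly presentable result. If the HS3ST1 clones settle at parental levels, conclude only that binding doesn't need that enzyme's products. Antithrombin recognises only certain 3-O-sulfated motifs, so others may remain even when its staining is gone, and checking that takes LC-MS/MS of 3-O-sulfated tetrasaccharides.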